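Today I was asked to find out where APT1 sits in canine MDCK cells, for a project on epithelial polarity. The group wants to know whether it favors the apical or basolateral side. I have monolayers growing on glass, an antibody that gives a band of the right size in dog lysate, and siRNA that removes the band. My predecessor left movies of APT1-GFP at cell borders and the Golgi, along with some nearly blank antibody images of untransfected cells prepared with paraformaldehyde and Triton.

A specific band with blank staining makes me suspect a buried epitope. I cannot fall back on the movies, because the bulky tag probably puts APT1 at those sites. In human cells the native protein is chiefly mitochondrial, so it may favor neither surface here.

I will try unfolding the fixed proteins. Where Triton would normally go, my quenched coverslips will get 30 minutes of 5% SDS, 10 mM Tris base and 1 mM EDTA (pH 9.0), then 5 minutes at 95°C under that liquid. I will let them cool, rinse at least three times with PBS, and leave them in 0.5% BSA overnight before staining.

The evidence is narrow and other labs report uneven results, so I must test this in dog cells myself. That means four conditions: control and siRNA cells, each with Triton or hot SDS. I will believe only what the siRNA removes.

I also need intact monolayers and usable TOM20 and GM130 staining. If I see mitochondria, I will confirm by fractionation, remembering that SDS could have washed out a cytosolic pool.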